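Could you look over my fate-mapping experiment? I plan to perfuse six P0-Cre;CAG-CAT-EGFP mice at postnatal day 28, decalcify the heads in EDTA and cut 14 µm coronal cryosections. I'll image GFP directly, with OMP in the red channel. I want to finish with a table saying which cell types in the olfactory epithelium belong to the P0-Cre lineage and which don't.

Start a P0-Cre × ROSA26-lacZ cross now. At this age, amplified staining of that reporter reveals receptor neurons that direct CAG-CAT-EGFP imaging misses, so your table could wrongly omit a whole cell type.

Collect both crosses on day 28. Stain the lacZ sections for OMP and for β-galactosidase with tyramide amplification. Define background with Cre-negative littermates processed identically, and examine many labelled patches, as positive neurons may be sparse.

Findings vary among laboratories, so test your GFP tissue too. On adjacent sections from several mice, count labelled OMP-positive cell bodies by native fluorescence and by amplified anti-GFP. Use amplification if it finds clearly more. If both are blank, you still can't separate silencing, failed recombination and true absence.

Before entering any "no", it is sensible to confirm that germline Cre labels nearly all cells of that type at day 28. A late or inducible driver would also need recombination validated when it acts, plus the ROSA26 comparison.

Fill in the table from both reporters, and title it "History of P0-Cre activity".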